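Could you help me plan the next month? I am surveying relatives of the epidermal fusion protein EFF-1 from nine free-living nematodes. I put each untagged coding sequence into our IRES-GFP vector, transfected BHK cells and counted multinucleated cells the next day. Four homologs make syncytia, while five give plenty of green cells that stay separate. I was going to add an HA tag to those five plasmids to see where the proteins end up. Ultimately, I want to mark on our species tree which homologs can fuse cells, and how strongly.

Hold off on the HA tags and first retest those five without the IRES-GFP cassette. A downstream cassette can make a weak, working fusogen look inactive even though the protein is unchanged. GFP is translated independently, so green cells do not prove that there is enough fusogen. Reduced upstream expression is one possible cause, but the mechanism is unknown. The evidence is qualitative, and only a direct comparison will tell you whether your family is affected.

1. Clone all nine untagged into one backbone, each alone on its transcript. These plasmids decide what goes on your tree. Your four positives already count as fusogens, but need this format for ranking.
2. Check transfection with a separate GFP plasmid in parallel wells. If you prefer to co-transfect it, confirm that your weak positives still fuse.
3. Add a highly transfectable line such as 293T, and run empty vector and a known fusogen in each line. Disregard negatives wherever that positive control fails.
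4. Stain nuclei and F-actin, and record syncytium frequency and size. Average two diameter measurements per syncytium, sampling at least 30 syncytia across four wells for each active construct. Compare constructs by Kruskal-Wallis followed by Dunn's tests.
5. Keep the IRES plasmids to assess transcript presence, and make tagged versions afterward to assess protein expression and location. Before trusting either, run it beside its own unmodified counterpart at 18 and 48 hours. Tags can themselves reduce fusion or misplace a protein, and a strong homolog's tolerance cannot vouch for a weak one.
6. Where the formats reproducibly disagree, label the homolog fusogenic with construct-dependent detection. Where every format fails, write "no detectable fusion under these conditions," and then investigate expression and delivery to the surface.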